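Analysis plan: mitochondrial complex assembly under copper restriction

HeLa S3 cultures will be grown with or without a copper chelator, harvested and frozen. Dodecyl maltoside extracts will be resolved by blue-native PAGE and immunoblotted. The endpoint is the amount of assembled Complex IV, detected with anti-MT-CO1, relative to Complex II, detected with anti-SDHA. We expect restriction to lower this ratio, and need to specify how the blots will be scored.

Both antibodies report on complexes for which blue-native immunoblotting works well. Frozen HeLa S3 cells and dodecyl maltoside would call for an extra control if we were inferring an ATP synthase assembly defect from free F1. That band can appear in such extracts under blue-native conditions, and needs a parallel clear-native run before interpretation. Our endpoint involves only Complexes II and IV, so the origin of any free F1 has no bearing on it.

We will load equal protein from treated and untreated cultures on the same gel and acquire unsaturated images. For each lane, the background-corrected signal of assembled Complex IV will be divided by that of Complex II. We will also inspect the Complex II signal to confirm that it is a stable reference. Independent cultures will serve as replicates, and the treatment effect will be reported with its confidence interval.

All samples will be analysed by standard blue-native PAGE as planned.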